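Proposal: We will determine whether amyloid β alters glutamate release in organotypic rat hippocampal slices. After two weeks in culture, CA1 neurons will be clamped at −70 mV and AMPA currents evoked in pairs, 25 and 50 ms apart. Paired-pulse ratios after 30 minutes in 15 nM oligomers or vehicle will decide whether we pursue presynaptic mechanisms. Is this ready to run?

Review: The treatment reaches both the process under study and the thing reporting it. In such designs, opposing effects can pass for no effect. Your reporters are AMPA receptors. In mouse slices, desensitization by oligomers may raise the ratio, concealing the fall expected from extra release. That account is unreplicated, and labs differ on whether desensitization normally lowers the ratio. For rat cultures it is only a suspicion, but you could abandon a real mechanism.

State that an unchanged ratio will not exclude altered release, and base the decision on pHluorin imaging. Allow for either direction, since low doses can increase release and higher ones reduce it. As a supporting test, block desensitization with 100 µM cyclothiazide in both groups, matching solvent and exposure, and measure the drug's own effect against time-matched cultures without it.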